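Anyone tracing brain connections would assume that distant targets light up last. Yet manganese placed in mouse cortex can brighten the brainstem on MRI within hours and be fading there next morning, probably because the source empties while clearance continues.

Stem cell biologists likewise assume that differentiation deserves several days. But powerful factors act within one, and their cells then lag and die while their neighbours multiply. In both fields, patience costs you the early responders.

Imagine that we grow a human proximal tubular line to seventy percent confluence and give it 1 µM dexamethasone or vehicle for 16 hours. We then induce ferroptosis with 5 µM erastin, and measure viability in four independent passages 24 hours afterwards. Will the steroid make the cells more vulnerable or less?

Again we start something and look away, allowing later changes to bury earlier ones. Our counterpart to the bright brainstem, or the promptly differentiating cell, is an early surplus of dying steroid-treated cells. Once controls pass them, we would see only protection.

The answer, which analogy alone couldn't supply, is more vulnerable at 16 hours and less at 24. Glutathione falls, but receptor-driven ferritin and scarcer reactive iron apparently prevail. Because both phases are real, no single harvest will serve. Sample from death's onset until control death is extensive, and compare viable fractions separately at each time, since an area under the curve can hide the crossing. Follow glutathione, ferritin and labile iron together, because ferritin rises even while the cells are still sensitized.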